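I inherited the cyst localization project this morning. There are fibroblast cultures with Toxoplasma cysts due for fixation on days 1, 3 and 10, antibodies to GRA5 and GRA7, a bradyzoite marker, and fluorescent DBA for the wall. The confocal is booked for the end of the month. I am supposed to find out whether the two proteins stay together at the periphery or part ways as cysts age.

The natural first move is to put 0.01% saponin in every buffer and stain everything alike. But that could manufacture the very separation I am looking for. GRA7 tolerates prolonged saponin, whereas GRA5 becomes easier to extract as cysts mature. I might lose half my day-10 GRA5 rims and call it sorting.

So I will fix in 4% paraformaldehyde for 10 minutes, quench with 0.1 M glycine, and give my main coverslips one 10-minute dose of 0.01% saponin. Once that is rinsed off, they see no more detergent. I should make fresh block, antibody and lectin diluent, and wash buffer, since the shared bottles may contain some.

That leaves my day-1 and day-3 walls invisible to DBA. I therefore need two more sets at every age, each blocked for 30 minutes at room temperature in detergent that stays throughout staining. One gets 0.01% saponin, for the day-3 wall. The other gets 0.2% Triton X-100, for the day-1 wall and as my extraction control. I expect Triton to dim even young GRA5 rims.

At the microscope I must search by transmitted light and confirm with the bradyzoite marker, or I will skip young pulsed cysts. My score is cysts with a rim over cysts imaged, per protein, age and treatment. Wherever DBA is visible, I will mask the widest section, measure inward in one-pixel rings, subtract background, and normalize each channel to its peak. A maximum on or just outside DBA suggests wall or membrane, and I cannot say which.

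If GRA5 parts from GRA7 only under continuous detergent, I will suspect extraction. Interior puncta could be dislodged or merely uncovered, so I won't call a dark pulsed matrix empty. I don't know that our strain behaves this way, so days 1 and 10 get a pilot first.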